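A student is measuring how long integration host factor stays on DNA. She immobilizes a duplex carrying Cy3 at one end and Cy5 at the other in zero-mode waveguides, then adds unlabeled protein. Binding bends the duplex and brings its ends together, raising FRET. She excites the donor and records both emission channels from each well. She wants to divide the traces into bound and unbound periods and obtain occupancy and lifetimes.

**Question 1. When does a FRET efficiency cutoff give false binding in waveguides, and does that apply here?**

It does so when acceptor-labeled protein sticks to the well. The stuck dye adds a wandering acceptor signal without lowering the donor, so efficiency rises although the site is empty. Such data need a score that demands a donor drop. Here, however, the protein is unlabeled and both dyes are on the DNA. Protein on the walls adds no acceptor light, so she can use the ordinary efficiency cutoff.

**Question 2. How should she assign the frames?**

She should select wells containing one duplex with both dyes active, subtract background, and correct for donor bleed-through. Next she should exclude stretches where either dye blinks or bleaches, since a dark acceptor could pass for straight DNA. For each remaining frame, she calculates **E = A/(A + D)**, where A and D are the corrected acceptor and donor intensities.

She then locates the low and high states in a histogram of E and puts the cutoff midway between them. She should use the observed levels, because aluminum walls can quench Cy5 and lower the high state. If the peaks were at 0.1 and 0.5, for example, the cutoff would be 0.3. Frames above it are bound. Occupancy is their share of all valid frames, and each complete bound run, multiplied by the frame time, gives one dwell time.

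**Question 3. How can she check the assignments?**

She should plot them over both channels and confirm that the intensities step in opposite directions at each transition. A duplex with a disrupted binding site should stay in the low state at the same protein concentration. If binding is a simple one-step process, adding more protein should shorten the waits between events while leaving bound lifetimes unchanged.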